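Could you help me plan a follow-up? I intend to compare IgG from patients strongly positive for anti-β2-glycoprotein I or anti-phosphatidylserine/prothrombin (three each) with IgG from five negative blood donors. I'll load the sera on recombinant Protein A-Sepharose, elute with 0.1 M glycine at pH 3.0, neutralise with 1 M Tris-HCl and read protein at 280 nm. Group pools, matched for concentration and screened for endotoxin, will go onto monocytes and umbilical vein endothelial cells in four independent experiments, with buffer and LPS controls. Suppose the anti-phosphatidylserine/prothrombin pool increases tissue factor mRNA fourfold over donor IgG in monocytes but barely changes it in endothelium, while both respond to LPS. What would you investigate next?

The antibody's route from serum to transcript offers three places where the comparison could shift. At the column, most IgG3 flows through Protein A, while some IgA and IgM can bind and count as protein at 280 nm. Losing IgG3 could hide an endothelial activity, but would not readily create the monocyte response. Minor carryover would have to be unusually potent to explain it.

During acid elution, some IgG may aggregate and become able to cluster Fcγ receptors, which monocytes express abundantly and resting umbilical vein endothelium largely lacks. However, donor IgG receives the same treatment, so a fourfold difference would require substantially more aggregates or immune complexes in the patient pool. With prompt neutralisation this is a secondary explanation, easily checked by size exclusion.

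Purification also leaves most prothrombin behind. These antibodies recognise prothrombin bound through calcium to exposed phosphatidylserine, so the culture must supply the antigen. Isolated monocytes may expose more phosphatidylserine than quiet endothelium, and the two media may differ in prothrombin content. This could account for the whole contrast, since LPS proves only that both cells can induce tissue factor.

The result supports a real monocyte response under these conditions, and the next question is what makes it selective. First, test the three patients' monomeric IgG individually, since one could drive the pool. Then compare both cell types in matched, calcium-containing medium with and without human prothrombin, at roughly its plasma level of 100 µg/ml, measuring surface antibody binding and including hirudin to exclude thrombin signalling. Follow with FcγRIIa blockade, F(ab')2 fragments and TLR4 inhibition to locate the pathway. Finally, confirm tissue factor activity by factor Xa generation, and transfer monocyte-conditioned medium to endothelium to test for indirect activation. The likeliest outcome is prothrombin-dependent monocyte activation with an Fc receptor contribution.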